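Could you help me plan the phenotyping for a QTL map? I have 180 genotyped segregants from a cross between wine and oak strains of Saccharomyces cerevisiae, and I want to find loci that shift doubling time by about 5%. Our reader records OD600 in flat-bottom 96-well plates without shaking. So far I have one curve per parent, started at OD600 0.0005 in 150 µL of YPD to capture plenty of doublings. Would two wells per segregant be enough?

The usual calculation says that a thousand or so founders per well give 3% sampling error, so duplicates should agree. That overlooks where the cells grow. Yeast sink and divide in place, and at your density they form separate microcolonies. The beam covers only part of the floor, so colony position alters each curve. This noise could bury your loci.

Establish a continuous lawn before deciding on replication.

1. Plan on log-phase cells at a final OD600 near 0.01, based on a spectrophotometer reading.
2. Raise the volume to 200 µL, since smaller volumes encourage mounds.
3. Leave shaking off and read every 20 minutes.
4. First run both parents at 0.003, 0.01 and 0.03, with at least four wells each. The suggested settings come from one laboratory and need checking on your reader.
5. Examine the well bottoms after a day. Adopt the lowest density giving both uniform coverage and overlapping curves.

Then calculate the standard deviation, s, of replicate doubling times at that density. Use s/√n as the within-plate error for n wells in your mapping power calculation.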